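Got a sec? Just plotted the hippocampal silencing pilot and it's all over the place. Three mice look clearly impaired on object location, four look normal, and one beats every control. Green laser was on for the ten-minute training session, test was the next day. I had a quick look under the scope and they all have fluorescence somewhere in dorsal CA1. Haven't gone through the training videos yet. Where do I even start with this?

Start with the videos. My best bet is ordinary task noise, since object location is variable and eight mice can easily look like responders and nonresponders. Compare their spread with the controls' before explaining individuals, including your star performer.

Score training and test blind, counting nose-directed investigation but excluding climbing. Mice that barely explored may never have learned, and a few seconds of test exploration can produce extreme ratios. Apply one minimum to both groups, perhaps 10 to 20 seconds in training and 5 at test. Look for side preferences, tether snags and reactions to the light too.

Next comes proper histology, because fluorescence somewhere in CA1 doesn't mean both sides were silenced. Map expression and fiber tips blind to performance, looking for tips within roughly 0.5 mm above well-labeled cells. If only the impaired mice have good bilateral hits, fix your targeting. Also measure each patch cord's output, since splitters can be quite uneven.

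If those check out, ten minutes of light may be causing fading inhibition or heating. Record from a couple of mice across the full duration, and give fluorophore-only controls identical light. If you're using Arch and firing creeps back, eNpHR3.0 may hold longer, though that varies between preparations, so test it the same way in CA1.

For the next cohort, habituate to the arena and tether for several days, confirm that controls reliably prefer the moved object, set exclusions beforehand, and plan on roughly 12 to 15 per group.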